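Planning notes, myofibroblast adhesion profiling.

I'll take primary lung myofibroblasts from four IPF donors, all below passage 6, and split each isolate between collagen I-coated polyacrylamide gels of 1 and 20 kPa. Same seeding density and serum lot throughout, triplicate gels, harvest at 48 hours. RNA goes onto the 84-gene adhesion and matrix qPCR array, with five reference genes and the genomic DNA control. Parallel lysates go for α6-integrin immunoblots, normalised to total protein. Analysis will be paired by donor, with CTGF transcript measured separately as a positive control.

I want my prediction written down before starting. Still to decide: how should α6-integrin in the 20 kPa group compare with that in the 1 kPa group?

I start with the mechanics: at 20 kPa, myofibroblasts should spread and contract more, increasing RhoA/ROCK signalling and MRTF and YAP activity. That favours expression of adhesion genes, and α6-integrin should follow. It binds laminin, but its induction needn't require a laminin coating, because the cells can sense stiffness through collagen receptors.

Could the gel chemistry mislead me? Softer polyacrylamide has larger pores, which might change collagen tethering. To override a twentyfold stiffness difference, though, ligand availability would have to differ grossly, which is unlikely with identical coupling and ample collagen. Residual acrylamide and coupling reagent could stress cells, but ordinary washing removes them.

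I also wonder whether coating collagen and retained serum could inflate total protein in the lysates. Covalently attached collagen should mostly stay behind and rinsing removes most serum, so I expect little bias, and the transcript measurement would be unaffected.

My prediction is that α6-integrin will be higher at 20 kPa than at 1 kPa within donors, in both ITGA6 transcript and protein at 48 hours. My rough guess is twofold, with more confidence in the direction than the size. CTGF should rise alongside it.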